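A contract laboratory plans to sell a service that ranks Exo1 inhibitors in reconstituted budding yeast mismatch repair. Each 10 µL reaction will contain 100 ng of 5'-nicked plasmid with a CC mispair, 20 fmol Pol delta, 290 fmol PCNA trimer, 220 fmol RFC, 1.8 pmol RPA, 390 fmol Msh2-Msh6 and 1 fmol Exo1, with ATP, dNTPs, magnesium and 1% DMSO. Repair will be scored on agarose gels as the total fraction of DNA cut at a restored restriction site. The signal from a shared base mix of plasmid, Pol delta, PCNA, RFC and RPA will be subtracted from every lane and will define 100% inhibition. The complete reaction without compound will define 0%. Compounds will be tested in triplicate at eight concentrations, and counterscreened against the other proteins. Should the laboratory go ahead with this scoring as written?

The scoring assumes that a reaction with Exo1 fully inhibited behaves like the base mix. However, the base mix lacks two proteins, Exo1 and Msh2-Msh6, whereas a perfect inhibitor removes the activity of only one.

This matters if the restriction site can be restored without Exo1, and there is a route. Pol delta, with PCNA and RFC, can extend from a 5' nick and displace the strand ahead, copying through the mispair without excision. The gel would score that product as repair.

Subtraction removes whatever displacement occurs in the base mix, along with any background cutting. It cannot account for a change caused by Msh2-Msh6, which binds both DNA and PCNA and is present at 390 fmol against 1 fmol of Exo1. If it promotes displacement, a perfect inhibitor would appear to plateau below 100%. If it hinders displacement, inhibition would appear to exceed 100%. Neither effect is established here, but triplicates would simply repeat the error, and compound counterscreens would not reveal it.

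A shared baseline error would preserve the order of compounds at a given concentration. It could nevertheless distort the concentrations reported for 50% inhibition, or make complete inhibitors look partial, which matters in a commercial service.

Other concerns are smaller. Weak recognition of CC could narrow the signal window, but the controls will show that directly. DMSO is common to the reactions, and inhibition of the other proteins is covered by the counterscreens.

The laboratory should therefore change the scoring before going ahead. It should define 100% inhibition with the complete reaction lacking only Exo1, retaining Msh2-Msh6 and DMSO, and confirm that this is well separated from the uninhibited reaction. A usable ranking is then likely. Whether the two blanks will differ appreciably is uncertain, but the Exo1 omission is the correct reference either way.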